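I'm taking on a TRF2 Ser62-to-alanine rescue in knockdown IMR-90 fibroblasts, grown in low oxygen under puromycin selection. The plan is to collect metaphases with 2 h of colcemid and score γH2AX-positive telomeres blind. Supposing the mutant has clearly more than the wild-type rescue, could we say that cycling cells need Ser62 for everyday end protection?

That claim concerns undisturbed cells, yet the observation would come from briefly stressed ones. A mutant that merely gives way sooner under stress will look, at a single sampling time, just like one that was damaged all along.

The stress here is mitotic arrest. Two hours is considered innocent because deprotection normally takes about four, but that grace period depends on TRF2, and a lone Ser62 substitution can apparently reduce it. I might describe chronic telomere damage in cells whose interphase telomeres are fine. From these spreads I could claim a defect, but not its timing.

I need a direct interphase count for this allele and any we add: 45 untreated nuclei per line, in three biological replicates. Vector-only knockdown should exceed control cells, and wild-type rescue should reverse that, or a negative tells me nothing. I'll compare nuclei only with nuclei, since spreads resolve sister telomeres differently. More nuclear foci in the mutant than in the rescue would support the everyday role. Equal counts, together with the 2 h excess, would instead indicate that mitotic deprotection starts early.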